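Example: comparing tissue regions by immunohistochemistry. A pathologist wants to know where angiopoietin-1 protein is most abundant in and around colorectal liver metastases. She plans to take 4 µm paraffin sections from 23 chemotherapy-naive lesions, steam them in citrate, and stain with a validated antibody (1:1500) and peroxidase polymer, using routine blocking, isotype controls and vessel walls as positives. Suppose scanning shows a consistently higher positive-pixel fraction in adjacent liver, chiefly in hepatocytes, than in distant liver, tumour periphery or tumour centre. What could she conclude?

The positive-pixel fraction measures how much of each region stains above a set threshold, so it gives a semi-quantitative comparison of the protein present. The validated antibody and positive vessel walls support the identity of the signal, and the isotype controls check for nonspecific staining. Polymer detection avoids background from the liver's abundant biotin. Distant liver is an especially useful comparison, because it contains the same cell type processed in the same way, so a general tendency of hepatocytes to stain would not explain the difference. None of the lesions has been exposed to chemotherapy, which removes treatment injury as an explanation.

Angiopoietin-1 is secreted, and she might wonder whether the hepatocytes made the protein or took it up from other cells. That would matter if she were trying to identify its source. Her question, however, is where the protein is most abundant, and angiopoietin-1 inside a hepatocyte is present in that region however it arrived. Uptake would therefore leave her ranking of the regions unchanged.

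Each lesion also supplies its own set of regions, so she can make paired comparisons, which limit the influence of differences between specimens in fixation and baseline staining. A difference that runs consistently in the same direction across 23 lesions is unlikely to be chance, although the pixel fractions should not be read as fold differences in concentration.

She can conclude that, in these chemotherapy-naive colorectal liver metastases, angiopoietin-1 protein detected by immunohistochemistry is most abundant in the liver immediately adjacent to the tumour, chiefly in hepatocytes, with lower levels in distant liver, the tumour periphery and the tumour centre.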